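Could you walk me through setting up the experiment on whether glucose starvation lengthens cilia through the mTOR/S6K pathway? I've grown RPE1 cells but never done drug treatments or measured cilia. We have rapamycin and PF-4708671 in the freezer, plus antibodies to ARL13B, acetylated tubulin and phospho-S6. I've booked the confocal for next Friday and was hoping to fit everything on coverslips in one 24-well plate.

Compare normal and glucose-free medium, each with DMSO, 100 nM rapamycin or 10 µM PF-4708671. That gives four wells per condition, three for cilia and one for phospho-S6.

Seed 40,000 cells per coverslip this Friday or 60,000 on Sunday. Remove serum Monday to induce cilia, then treat Tuesday for 24 hours, serum-free with 0.1% DMSO throughout, rinsing twice with the new medium. On Wednesday, fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.1% Triton, block, and add primaries overnight. Add secondaries and DAPI Thursday.

Take 0.3 µm z-steps and measure 100 cilia per condition, blinded. If rapamycin mimics starvation and adds nothing to it, that supports your pathway. PF-4708671 may not match, because it inhibits S6K1 while raising the Thr389 phosphorylation that starvation and rapamycin lower. It may also reduce tubulin acetylation, so trace length with ARL13B. That effect is uncertain in RPE1, so compare acetylated tubulin staining with DMSO.

Check that control phospho-S6 is detectable, since serum withdrawal lowers it, and run three independent experiments.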